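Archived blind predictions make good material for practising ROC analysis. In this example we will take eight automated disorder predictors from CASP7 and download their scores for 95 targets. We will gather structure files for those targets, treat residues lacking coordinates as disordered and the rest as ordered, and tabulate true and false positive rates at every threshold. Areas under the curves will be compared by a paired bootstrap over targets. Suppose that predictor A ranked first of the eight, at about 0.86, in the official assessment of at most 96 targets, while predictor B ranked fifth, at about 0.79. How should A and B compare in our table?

The predictions are archived, so we are scoring the same numbers that the assessors scored. Any difference between our table and theirs must come from the reference set or the details of the calculation.

Could building our own reference set reverse the order of A and B? We have 95 targets out of at most 96, so the two sets are nearly identical. A typical target supplies roughly one percent of the residues. One with a long disordered region could carry several percent of the positives, but even then A would have to outperform B enormously on that protein for its removal to erase much of a 0.07 gap.

Our labels should also agree closely with the official ones, because missing coordinates are the standard basis for calling disorder in CASP. Choosing a different chain or a revised structure file may change some residues at termini and loop edges. Both predictors are scored against those same labels, however, so their areas will tend to move together. Closing the gap would take extensive relabelling that consistently favoured B, and nothing in our procedure would produce that. As a rough estimate, each area might shift by 0.01 or so, enough to swap nearly tied neighbours but far short of the distance between these two.

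The bootstrap resamples whole targets, which respects the correlation between neighbouring residues. Pairing also removes much of the variation caused by some proteins being hard for every method. The interval for A minus B should therefore centre near 0.07 and will very probably exclude zero.

A should clearly outperform B in our table, with A at or near the top at about 0.86 and B in the middle of the field at about 0.79.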